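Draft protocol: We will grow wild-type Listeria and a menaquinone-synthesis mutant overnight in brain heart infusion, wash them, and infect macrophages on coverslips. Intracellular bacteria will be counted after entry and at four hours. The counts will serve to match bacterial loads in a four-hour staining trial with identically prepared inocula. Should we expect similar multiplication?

Comments: This is a brief assay of cells fresh from generous conditions, and cells can live for a while on what they bring along. Broth-grown menaquinone mutants multiply normally in macrophages for several hours, probably on leftover cofactor. That misleads anyone who takes the growth to mean that synthesis is unnecessary.

Here, though, you only need to know how many bacteria will be present. Any reserve will help equally in the staining trial, which has the same preculture and duration. Expect similar multiplication, and proceed as drafted.

1. Prepare both strains in broth and wash them.
2. Count after entry and at four hours.
3. Set the staining trial's doses from the four-hour loads.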